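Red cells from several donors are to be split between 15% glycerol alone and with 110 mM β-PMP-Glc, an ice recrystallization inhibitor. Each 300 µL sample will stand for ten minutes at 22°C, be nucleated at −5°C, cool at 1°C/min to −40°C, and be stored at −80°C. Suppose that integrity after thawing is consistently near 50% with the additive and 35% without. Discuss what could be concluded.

The additive is being judged under a single set of exposure conditions. Such a test can mislead if a compound's action depends on its time with the cells and that time is badly chosen. This one has such a dependence, of unknown cause. Incubation on ice, or none, puts it 10–20 percentage points behind glycerol alone, and a half dose can also reverse its benefit.

Those reversals require cold, omitted or reduced exposure. These samples receive the full 110 mM for ten minutes at room temperature, which is within the effective window, and their controls are handled identically. The comparison can therefore be read at face value, with no further incubation controls. Under this protocol, the additive improves post-thaw integrity by about 15 percentage points.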